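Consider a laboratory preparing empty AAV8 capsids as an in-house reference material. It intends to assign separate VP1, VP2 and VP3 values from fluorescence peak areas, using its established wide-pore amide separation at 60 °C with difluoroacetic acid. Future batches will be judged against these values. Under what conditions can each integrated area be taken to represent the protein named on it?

Each protein leaves the column as a band of finite width, and the recorded trace is the sum of those bands. Integration cuts the trace at chosen times, regardless of which protein supplied the light.

Call the full VP1 and VP2 signals X and Y, and the total capsid protein signal T. If a net amount d of VP1 lies on VP2's side of the cut, the measured areas become X − d and Y + d. Three consequences follow.

First, the measured ratio is (X − d)/(Y + d). When X exceeds Y, the ranking reverses as soon as d is greater than (X − Y)/2.

Second, the pair's share is (X − d + Y + d)/T, which equals (X + Y)/T. Misassignment leaves this share untouched.

Third, d depends on the positions and shapes of the bands. A stable instrument reproduces it, so precision cannot show that it is small.

For undenatured AAV2 from HEK293 cells on this kind of separation, d is large enough at 60 °C to cut the ratio roughly in half, while 25 °C separates the pair almost to baseline. Empty AAV8 capsids could suffer similarly, and the algebra shows how to find out.

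1. Inject a single preparation in triplicate at 60 °C, with excitation at 280 nm and emission at 348 nm.
2. Equilibrate at 25 °C and repeat with the same load and gradient.
3. Confirm the peak identities by intact mass, since retention can move.
4. Compare the valley between VP1 and VP2, their ratio and their joint share. Reducing overlap should deepen the valley and move the ratio while conserving the share. A changed share points to something beyond exchange between these two peaks.
5. At the temperature selected, calculate apparent copies as 60 × peak area / T.

If cooling meets all three conditions in step 4, assign the reference values at 25 °C and test future batches there. If the pair is already resolved at 60 °C and the ratio stays put, retain the established procedure.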